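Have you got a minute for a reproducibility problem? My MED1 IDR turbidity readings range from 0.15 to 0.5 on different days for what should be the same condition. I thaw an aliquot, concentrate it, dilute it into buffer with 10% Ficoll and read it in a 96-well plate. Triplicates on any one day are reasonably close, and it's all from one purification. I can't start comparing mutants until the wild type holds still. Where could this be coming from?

My best bet is the concentration step. Tight triplicates point to something shared within a day, and each spin can give a different recovery and amount of aggregate. I'd concentrate one large batch in high-salt storage buffer, around 500 mM NaCl, and snap freeze single-use aliquots. After thawing, spin at about 16,000 g for ten minutes and measure the supernatant's concentration before diluting.

These are the causes I'd consider, likeliest first:

- The stock varies. IDRs stick to membranes and can condense at the bottom of the concentrator. Use short spins with mixing between them. Untagged MED1 IDR absorbs weakly at 280 nm, so use a buffer-compatible BCA assay, or the fluorescent tag's absorbance if you have one.
- The final salt varies. A different stock concentration means a different volume of storage buffer carried over, and MED1 is salt sensitive. Top up with storage buffer so that volume is always identical.
- The delay or temperature varies. Turbidity changes as droplets form, fuse and settle. Equilibrate everything to one temperature, add protein last, mix identically and read every minute for twenty minutes, comparing a fixed time point.
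- The Ficoll varies. Make one batch by weight, freeze aliquots and reverse pipette it.

First check your notes to see whether the readings track the stock volume added. Then concentrate three aliquots separately on one day and assay them with the same buffer and timing. If the spread reappears, it's the aliquots or their handling, and if matching protein and salt removes it, you have your fix. If they agree, look at timing, temperature and Ficoll. Run the stocks on a gel too, since this IDR is easily clipped.

If it still wanders, you may be near the phase boundary, where small errors cause large swings. A protein titration will show that, and its onset concentration is a better way to compare mutants anyway. Include wild type on every plate.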